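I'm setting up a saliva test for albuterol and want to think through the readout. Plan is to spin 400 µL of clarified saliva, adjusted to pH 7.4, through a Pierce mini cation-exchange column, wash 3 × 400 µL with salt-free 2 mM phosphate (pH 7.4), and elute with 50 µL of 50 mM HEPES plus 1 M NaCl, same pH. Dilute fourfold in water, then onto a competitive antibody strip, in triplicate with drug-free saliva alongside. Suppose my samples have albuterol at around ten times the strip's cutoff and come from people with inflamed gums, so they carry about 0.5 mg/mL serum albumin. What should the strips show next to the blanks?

At pH 7.4, an albuterol molecule is mostly protonated, so it is attracted to the negatively charged exchanger. It arrives alongside salivary sodium and potassium, at a few tens of millimolar, which compete for the same sites. Being only singly charged, some drug may pass through. The 2 mM washes supply few competing ions, so most of what binds should stay until 1 M NaCl displaces it.

The margin for such losses is generous. Going from 400 µL of saliva to 200 µL of diluted eluate doubles the concentration at full recovery, giving about twenty times the cutoff. Recovery would have to fall to roughly 5% to lose the positive result. Competition during loading and incomplete elution in 50 µL could well cost half or more, but a loss of 95% is unlikely.

Albumin has a different journey. About 200 µg enters the column, but with an isoelectric point near 5 it is negatively charged and should mostly leave in the flow-through and washes. It binds albuterol weakly, so it takes little drug with it. Even if a tenth remained and eluted, the strip would receive only about 0.1 mg/mL of a protein routinely used at higher concentrations as a blocker. Basic salivary proteins such as lysozyme may co-elute, but they should not compete for the antibody and are also present in the blanks.

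After dilution, the drug meets the antibody in about 250 mM NaCl and 12.5 mM HEPES at near-neutral pH. That salt level is ordinarily tolerated, and any slight effect on line intensity will be shared by the blanks. Albuterol then occupies the labelled antibody and prevents its capture at the test line.

The albuterol samples should therefore read positive, with a visible control line and an absent or much fainter test line. Drug-free blanks should show both lines. The albumin from inflamed gums should not change that result.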